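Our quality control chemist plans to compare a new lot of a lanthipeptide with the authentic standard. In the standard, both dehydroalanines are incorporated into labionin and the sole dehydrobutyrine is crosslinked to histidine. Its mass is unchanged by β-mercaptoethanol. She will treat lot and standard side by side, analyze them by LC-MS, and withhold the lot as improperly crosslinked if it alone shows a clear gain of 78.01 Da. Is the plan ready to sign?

A hasty release based on matching untreated masses would miss defective material, because these crosslinks form without changing the mass. It would be just as wrong to excuse an adduct here as normal behavior for dehydrobutyrine in a ring.

That explanation applies when the correct product contains free dehydrobutyrine. In at least one labionin scaffold, such a residue adds mercaptoethanol under mild conditions despite being unreactive in a linear analogue, so sound material can appear to fail.

In her standard, however, the dehydrobutyrine is consumed by the histidine crosslink, which blocks addition, and the dehydroalanines are used up too. An adduct in the new lot therefore reveals a reactive site that the authentic product lacks. Whether that site is dehydroalanine or dehydrobutyrine, crosslinking is incomplete or incorrect.

A lot with no adduct would still need its usual identity checks, since uncrosslinked dehydrobutyrine can be unreactive. Her rejection rule is sound as written. Sign the plan, and withhold the lot if it adds the thiol.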